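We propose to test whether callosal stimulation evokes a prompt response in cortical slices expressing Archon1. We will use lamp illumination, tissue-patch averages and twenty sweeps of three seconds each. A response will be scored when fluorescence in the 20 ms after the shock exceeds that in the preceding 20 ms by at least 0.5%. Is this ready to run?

A whole-tissue signal can include a fading background that offsets a real rise, much as bacteria lightening a coloured medium can hide their own growth. Indeed, despite Archon1's stability in laser-lit cells, these sweeps may well lose 4 to 5%, possibly through autofluorescence.

To change your answer, though, the loss must be appreciable between the two windows, and their centres are only 20 ms apart. That allows roughly 0.03% of drift, far below your threshold and in the wrong direction to create a response.

Go ahead as written. Average the sweeps, compare the adjacent windows, and score each slice. This question needs no drift correction.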